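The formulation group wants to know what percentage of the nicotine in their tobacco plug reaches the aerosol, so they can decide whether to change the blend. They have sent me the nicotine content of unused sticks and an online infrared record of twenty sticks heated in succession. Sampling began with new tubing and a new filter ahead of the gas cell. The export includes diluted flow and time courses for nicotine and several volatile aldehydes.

Transfer is 100 × aerosol yield / nicotine content, so anything lost during sampling will be blamed on the blend. That makes me wary of averaging all twenty, or choosing the settled-looking end. Deposits from each stick can enlarge a nicotine sink in the tubing and filter, leaving later peaks smaller and delayed.

Acetaldehyde passes through readily, so it can serve as my clock. I'll subtract its peak time from nicotine's for every stick. For yield, I'll integrate background-corrected nicotine mass concentration through the tail and multiply by total diluted flow, matching temperature and pressure.

Only the opening sticks, before the delay increases or yield declines, belong in my numerator. I'll provisionally treat an added delay of more than one scan as the boundary. That threshold is untested, so I'll see whether stopping a stick earlier changes the percentage.

Before anyone reformulates, I want repeat short runs on a cleaned path and a pad comparison by chromatography. If cleaning restores both signal and timing, the decline came from our plumbing.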